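A yeast geneticist who cures a defect with extra copies of a tagged gene naturally assumes that more normal protein would do the same. Yet a short tag, or a stray tail encoded by the vector, can produce rescue that the untagged protein cannot. Nobody knows the mechanism.

What I want you to take from this is that a few added residues can make a new allele, before you have used them for anything.

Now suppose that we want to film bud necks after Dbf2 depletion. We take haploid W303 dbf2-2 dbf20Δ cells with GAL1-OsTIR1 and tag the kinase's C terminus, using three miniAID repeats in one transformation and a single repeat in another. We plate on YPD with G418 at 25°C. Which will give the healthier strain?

Our degron is the foreign tail, and it is there whether or not we induce anything. Its carrier is a compromised kinase doing an essential job alone. So we should suspect a change in function, although the geneticist's case, where the tail helped, cannot tell us the direction. You have to be told that neither transformation gives a viable, correctly tagged strain. Both tags probably push activity below what the cell needs, and a day spent shortening the tag is wasted.

The geneticist can take the tail off. We need ours, so we reduce the cell's need for the kinase. Dbf2 helps release Cdc14 from the nucleolus, and the dominant allele CDC14-TAB6-1 loosens that tether. Cross it in first, sequence it, and only then add three repeats, selecting at 25°C. Those cells grow well, yet at 30°C they stop proliferating on 2% raffinose, 1% galactose and 0.1–0.25 mM auxin. Put the bypass in every control you film.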